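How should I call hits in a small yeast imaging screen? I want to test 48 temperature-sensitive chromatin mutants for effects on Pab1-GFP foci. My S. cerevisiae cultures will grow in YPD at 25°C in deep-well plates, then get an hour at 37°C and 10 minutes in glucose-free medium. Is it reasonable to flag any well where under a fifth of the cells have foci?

Run wild type through that exact temperature schedule before picking a cutoff. Your 37°C hour suppresses these foci even without a mutation, so you could end up flagging much of the plate.

If heated wild type stays well below unheated wild type, cut the shift to 10 minutes using prewarmed medium, or move to heat-free depletion. Check separately that each protein is knocked down or inactive, as 10 minutes might miss some alleles. Call hits only against identically treated wild type that still induces well.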